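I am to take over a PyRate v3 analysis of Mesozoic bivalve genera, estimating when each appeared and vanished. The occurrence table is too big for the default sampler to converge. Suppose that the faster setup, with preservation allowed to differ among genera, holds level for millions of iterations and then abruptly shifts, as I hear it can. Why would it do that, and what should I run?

The behaviour itself is real. With Gibbs sampling and Gamma preservation heterogeneity (-mG) together, some large bivalve and brachiopod genus datasets give posteriors that seem settled and then leap. My best guess is that the more complex model mixes slowly, but that explanation is unproven.

I might also get flat replicates with very different preservation rates. I couldn't simply blame mixing for those, since each replicate draws its own fossil ages.

Fortunately, I can choose a setup without settling the cause. Gibbs sampling without -mG gives nearly the same preservation rates and origination and extinction times as Metropolis-Hastings. That doesn't prove accuracy if genera really fossilise unequally, so my write-up must state the simplification.

I still need to compare replicates. I'll look over complete traces and plot preservation rates together, bin by bin. Given a wide spread, I'll repeat the two furthest apart, changing only the seeds. If identical ages yield different answers, those chains haven't converged and I won't pool them.

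I'll queue ten age-randomised Gibbs replicates without -mG for 10 million iterations, discard 10%, and extend until effective sample sizes pass 200.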